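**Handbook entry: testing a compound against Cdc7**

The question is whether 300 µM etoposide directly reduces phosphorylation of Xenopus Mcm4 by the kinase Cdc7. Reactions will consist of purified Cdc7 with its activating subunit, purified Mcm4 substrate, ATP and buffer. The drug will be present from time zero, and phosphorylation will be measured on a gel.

1. **Add etoposide at the start**, so exposure covers the whole reaction. Timing matters in Xenopus egg extract, where this dose added with sperm stunts nuclei and lowers chromatin Cdc7 despite checkpoint inhibition. Labs' findings there are mixed, so extract users should check theirs. These tubes contain no chromatin or assembling nuclei.
2. **Match the solvent in controls**, because it can affect enzyme activity.
3. **Stop reactions while product is accumulating linearly**, so signal reflects rate. Compare the lanes and report the drug's effect as usual.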